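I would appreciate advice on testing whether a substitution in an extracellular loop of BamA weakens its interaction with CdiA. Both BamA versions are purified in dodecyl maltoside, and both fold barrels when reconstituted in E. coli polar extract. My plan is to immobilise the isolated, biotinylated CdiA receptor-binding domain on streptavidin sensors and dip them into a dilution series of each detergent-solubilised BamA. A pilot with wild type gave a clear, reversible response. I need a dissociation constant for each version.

The BamA reaching your sensors is in detergent micelles, and its partner is only the binding domain. Nothing has to enter a bilayer, so your planned titration is appropriate.

Lipid selection matters when a longer CdiA fragment must insert and cleave itself. It appears to do so without BamA's gating action, and polar extract can abolish cleavage despite supporting barrel folding. DMPC is the starting lipid for such work. Your extract was used only in a separate folding check and cannot affect these sensor readings.

Keep the detergent concentration identical in the baseline, sample and dissociation wells, and above its critical micelle concentration. Choose BamA concentrations from about tenfold below to tenfold above the apparent dissociation constant. Subtract the responses of unloaded sensors and buffer blanks. Once the traces reach plateaus, fit R = Rmax × C/(Kd + C), where C is the BamA concentration. Repeat with fresh protein preparations. A reproducibly higher Kd means that the substitution weakens binding in detergent, which answers your question.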